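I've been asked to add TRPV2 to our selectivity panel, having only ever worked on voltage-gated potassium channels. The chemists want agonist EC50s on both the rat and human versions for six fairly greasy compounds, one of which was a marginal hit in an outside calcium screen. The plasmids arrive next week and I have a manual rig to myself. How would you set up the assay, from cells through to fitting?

I'd transiently transfect HEK293 cells with GFP as a marker and record whole-cell 24 hours later, including GFP-only controls. Use calcium-free saline to limit desensitisation and a CsCl internal with 5 mM EGTA. Hold at 0 mV, ramping from -100 to +100 mV every five seconds at a fixed temperature.

Establish 30 µM cannabidiol as your reference first, since human TRPV2 responds poorly to 2-APB. Screen at the highest soluble concentration, using glass, PTFE tubing and matched 0.1% DMSO. Allow several minutes, as greasy agonists act slowly.

For actives, test five or six half-log concentrations, with five cells each. Fit baseline-subtracted, reference-normalised current at +80 mV to a Hill equation. Without a plateau, which is quite possible for your marginal hit, report the top-concentration response instead of an EC50.

If rat responses stay tiny and slow, try sensitising with one fast, agonist-free ramp to about 60 °C, then recording at 42 °C to speed them up. Label those EC50s heat-primed, and don't assume this transfers to human TRPV2, which responds poorly to heat.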